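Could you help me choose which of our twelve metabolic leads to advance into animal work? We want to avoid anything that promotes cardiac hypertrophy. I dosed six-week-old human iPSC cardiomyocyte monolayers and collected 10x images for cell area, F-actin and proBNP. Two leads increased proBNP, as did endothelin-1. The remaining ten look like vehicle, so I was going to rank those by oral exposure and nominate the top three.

Hold the nomination until you have transcript data. A lead could raise NPPA or NPPB mRNA severalfold in these monolayers and still photograph like vehicle. Endothelin-1 is too strong a stimulus to show whether you would notice that.

1. Expose cells to each of the twelve leads for 24 hours without serum, at nontoxic concentrations. Following up just the two flagged leads would leave your actual candidates unchecked.
2. Alongside them, run vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, which tests sensitivity to modest responses.
3. Quantify NPPA and NPPB by qPCR. Subtract the mean Cq of ACTB and 18S from each target's Cq to obtain ΔCq. Fold change is 2^−(ΔCq treated − ΔCq vehicle).
4. Aim for four or five independent differentiations, averaging technical replicates within each.
5. Derive a threshold from vehicle scatter; 1.5-fold is only an unvalidated first guess. Clear a lead when both controls work and the upper confidence limits for both genes sit beneath it. Repeat borderline cases.

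Then rank the cleared leads by exposure. Report any induction as hypertrophy-associated signaling, since it does not establish growth.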